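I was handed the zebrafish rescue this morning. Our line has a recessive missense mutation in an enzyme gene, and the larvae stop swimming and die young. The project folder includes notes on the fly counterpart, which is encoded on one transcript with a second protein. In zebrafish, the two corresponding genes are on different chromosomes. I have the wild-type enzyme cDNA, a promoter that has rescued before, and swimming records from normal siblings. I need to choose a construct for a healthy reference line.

A rescued larva's swimming reflects what the transgene restores and what the mutation still leaves missing. So I should ask whether this allele could directly remove anything besides the enzyme.

The fly notes make me pause. Where two proteins come off one RNA, a point mutation in either reading frame might reduce both. Replacing only the named gene can then yield survivors that move badly, and I would want both coding sequences in the construct.

My fish, though, carry these genes on different chromosomes. They have no common message for the mutation to disturb, so the fly arrangement gives me no reason to add the second gene. I will use the enzyme cDNA alone, behind the promoter we already trust.

From there the job is routine. I will establish independent insertions, cross them into the mutant line and genotype the offspring. I will record survival and malformations before setting any larvae aside, then track swimming alongside wild-type siblings. A line that matches those siblings can become our reference.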